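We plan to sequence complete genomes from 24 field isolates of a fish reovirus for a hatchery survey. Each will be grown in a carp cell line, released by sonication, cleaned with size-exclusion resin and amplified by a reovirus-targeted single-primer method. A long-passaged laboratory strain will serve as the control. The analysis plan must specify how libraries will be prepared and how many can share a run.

Pool size will come from a pilot of our field isolates, because a culture-adapted control need not predict their yield. With avian reovirus from lysed chicken cells, host nucleic acid survives this cleanup and can leave only a few percent of reads viral. We treat that as a risk in carp cells and will deplete host rRNA by default.

After extraction, we will hybridize the RNA to DNA probes against carp ribosomal and mitochondrial RNA, digest with RNase H and then DNase I, and clean up with 2.2X beads before reverse transcription. Every step stays, since the DNase or cleanup may supply some of the gain. Depletion can make most reads viral in chicken lysates, but we will measure our own fraction.

Reads per isolate will equal target depth × genome length ÷ (viral fraction × read length). We will try 200× mean depth first, aiming for 30× on every segment. After removing host reads and assembling de novo, we will accept only genomes with every expected segment complete.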